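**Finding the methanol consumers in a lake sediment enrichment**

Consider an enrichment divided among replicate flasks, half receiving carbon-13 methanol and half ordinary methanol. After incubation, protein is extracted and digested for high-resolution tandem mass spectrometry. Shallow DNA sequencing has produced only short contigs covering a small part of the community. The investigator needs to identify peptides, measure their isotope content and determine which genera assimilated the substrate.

Build the database only from de novo predictions scoring above 0.99 in Casanovo, and apply that cutoff before any search. This choice determines which sequences are allowed to compete for each spectrum.

A permissive list seems safer because it contains more true peptides. However, it also contains incorrect versions with identical mass and a few altered residues. These were inferred from the observed peaks and can defeat both the correct peptide and the decoys. Their isotope signal is then attributed to the wrong genus or to none, and subsequent cleanup cannot reinstate the displaced match. A strict list can thus yield more correct labeled peptides, roughly as many as a good genome-derived database.

1. **Provide light material.** Predict from samples with no more than about 5% carbon-13. Before acquisition, combine heavily labeled digests with an equal amount of unlabeled peptides. Without light material, the approach cannot be used.
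2. **Build and search.** Merge predictions from all suitable runs, apply the cutoff, and search the entries as uncleaved peptides at a 1% false discovery rate. Measure incorporation in MetaProSIP.
3. **Tune the threshold.** Rebuild and search at several values, examining spectra whose assignments change. Select the value yielding the most labeled peptides found in at least two samples and in reference proteins of credible organisms. Recovered peptides appear only in a new search.
4. **Estimate error.** Append tryptic peptides from an absent species. With E foreign hits, T target hits and a foreign-to-target database ratio r, the false discovery proportion is E(1 + 1/r)/(T + E). About 1% is attainable. Monitor the fraction lacking reference matches too, because this formula overlooks almost-correct sequences.
5. **Name the consumers.** Use the lowest common ancestor, count leucine and isoleucine as one residue, and demand three replicated peptides per taxon. Submit labeled peptides with missing or unexpected assignments to similarity searches.

Experience is limited to defined and enriched communities. Tuning matters especially with greater diversity, weaker spectra or different software, and scarce organisms may remain unseen.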